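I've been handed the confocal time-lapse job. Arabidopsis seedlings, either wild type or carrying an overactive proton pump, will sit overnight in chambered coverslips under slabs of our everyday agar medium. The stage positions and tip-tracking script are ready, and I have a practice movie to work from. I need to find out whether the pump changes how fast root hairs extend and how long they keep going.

Above all, I must film both genotypes under 10 mM MES slabs as well as our usual 0.5 g/L, matching age, starting pH and ideally potassium. Overactive pumps acidify weakly buffered agar, which can stop hairs early, so everyday slabs alone could make the pump look inhibitory. I'll track hairs until they stop and test the genotype-by-buffer interaction, with seedlings as replicates. A length deficit that disappears or flips at 10 mM implicates the acidified agar. That concentration is only a working value, so I'll check that slab pH holds.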